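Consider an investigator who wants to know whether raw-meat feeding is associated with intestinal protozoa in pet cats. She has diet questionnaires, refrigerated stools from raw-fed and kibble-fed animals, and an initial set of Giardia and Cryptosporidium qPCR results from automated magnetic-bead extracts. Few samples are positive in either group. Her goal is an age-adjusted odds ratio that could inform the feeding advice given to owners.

An odds ratio depends on correctly classified animals. Directly extracted cat feces can inhibit PCR in almost every sample, turning lightly infected cats into apparent negatives. This wastes statistical power, and if inhibition differs with diet, it can create or conceal an association. Adjusting for age or stool consistency cannot repair the error.

Begin by measuring the interference. Supply identical amounts of a control template, absent from the samples, to reactions with extract and with water. Then calculate ΔCt = Ct(extract) − mean Ct(water), always within one run. Approximate percentage recovery is 100 × 2^(−ΔCt). A ΔCt exceeding 1 denotes inhibition, and one exceeding 3 denotes strong inhibition.

Where inhibition is present, return to the stool and strip out lipids ahead of lysis. The solvent is a poor one for DNA, which mostly stays in the residue. The work requires a fume hood and chloroform-compatible tubes.

1. Weigh 100 mg of homogenized feces.
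2. Cover it with 1 mL of chloroform:methanol (2:1, v/v).
3. Agitate vigorously for 30 seconds, followed by 10 seconds of vortexing.
4. Spin for 5 minutes at 2,000 rpm, modifying this if the solids fail to separate.
5. Dispose of both liquid phases as halogenated waste, preserving all solids, even at the interface.
6. Hold at 40°C for 10 minutes, continuing until the solvent is gone.
7. Extract the dry residue by the normal kit procedure.

An improvement of three to four cycles is plausible, but the evidence covers one platform and does not rank the wash against bead beating or inhibitor-removal buffers. Validate it on paired aliquots stored like the study samples. ΔCt should decrease, and known positives should amplify at least as early, since a spike cannot detect extraction losses.

Once validated, apply the wash to both diet groups. Many extracts may remain strongly inhibited, so recheck each and dilute or repurify as needed. Only then fit the logistic regression, treating unresolved negatives as indeterminate and reporting their number by diet.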